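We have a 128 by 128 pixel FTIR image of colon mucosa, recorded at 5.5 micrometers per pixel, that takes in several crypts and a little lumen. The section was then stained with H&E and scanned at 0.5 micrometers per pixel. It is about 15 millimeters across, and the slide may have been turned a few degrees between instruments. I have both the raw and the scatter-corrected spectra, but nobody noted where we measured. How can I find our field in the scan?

Cluster both images and search with restricted mutual information. The choice of score matters most. Ordinary mutual information (MI) only asks whether one set of labels predicts the other, so epithelium sitting on glass earns credit. Your true site may share only a fraction of a bit, which a window on the section's border can beat. A background class won't cure that unless the score also prefers your lumen to land on empty slide.

First, give background label 0 on both sides. Use your raw spectra and threshold their integrated absorbance, as the correction effectively normalizes spectra and makes the lumen look absorbing. For the H&E, estimate the color of clear glass, subtract it in optical density space, and mark the near-white pixels.

Second, resample the scan to 5.5 micrometers per pixel. Run k-means on tissue only, beginning with eight clusters for the spectra and ten for the stain.

Third, build the joint frequency table for each trial placement and compute MI in bits, label 0 included. The (0, 0) entry is b. The remaining entries in row 0 and column 0 sum to m.

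Fourth, find the placement that maximizes

RMI = MI + m·log₂(1−α) + b·log₂(1 + αm/b).

Set α to 0.25 and count the last term as zero wherever b = 0. This subtracts no more than 0.42m bits and imposes no pairing between tissue clusters.

Fifth, include rotation. If trying everything takes too long, register the FTIR image against itself and use the peak widths in shift and angle to space a coarse grid. Keep halving the spacing around high scorers without altering the images.

Finally, see whether individual crypts coincide in an overlay and whether m is small. Rerun with α at 0.2 and 0.4 and with different cluster counts, and trust only a location that persists. If you can't separate the lumen spectrally, be especially careful, because the penalty will then simply steer away from glass, including your real lumen. Also look for warping from staining, since nonlinear deformation is untested.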